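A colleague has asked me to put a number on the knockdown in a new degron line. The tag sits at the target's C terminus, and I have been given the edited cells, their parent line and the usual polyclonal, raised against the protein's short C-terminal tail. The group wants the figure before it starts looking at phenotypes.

I should prove that I can see the stabilised fusion before I interpret its disappearance. Adding a tag can leave a tail serum with nothing it recognises, even on a denaturing gel with the whole immunogen present. A useless degron would then look perfect.

So I'll grow both lines under stabilising and degrading conditions and make matching blots, one for the polyclonal and one for an antibody directed far from the tag. In stabilised edited cells I need a band heavier than the native protein by the tag's mass.

This failure is thinly documented, and our serum may well pass, in which case I can use it. If only the other antibody shows the band, the serum becomes my check for untagged protein. With no band on either blot, I can't even claim expression.

Then my number is 1 − (degrading / stabilised), from linear, loading-corrected fusion signals. Diluting the stabilised edited sample will set my detection floor. I'll also look for smaller products that might have escaped by losing the degron.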